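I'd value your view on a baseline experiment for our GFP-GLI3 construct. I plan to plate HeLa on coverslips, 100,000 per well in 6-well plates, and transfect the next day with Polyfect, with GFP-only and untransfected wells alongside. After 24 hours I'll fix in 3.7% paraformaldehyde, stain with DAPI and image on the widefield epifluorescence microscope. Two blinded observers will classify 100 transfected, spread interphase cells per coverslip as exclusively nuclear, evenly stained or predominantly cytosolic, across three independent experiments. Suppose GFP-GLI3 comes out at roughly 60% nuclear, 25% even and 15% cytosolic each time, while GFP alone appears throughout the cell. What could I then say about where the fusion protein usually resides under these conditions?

Let's draw a spread HeLa cell from the side. Widefield imaging collects light from above and below the focal plane, so could cytosolic protein look nuclear? We have a nucleus roughly 5 µm thick, with perhaps a micrometre or less of cytoplasm over and under it. To produce an exclusively nuclear score, those thin layers would have to outshine the thicker cytoplasm beside the nucleus, which is implausible for a broadly cytosolic protein. Blur and cell thickness could move some borderline cells between categories, but they would hardly create 60% nuclear against 15% cytosolic. We also have GFP alone appearing throughout the cell under the same optics, so neither the microscope nor the tag alone explains the pattern.

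Next we ask what carries the fluorescence. GLI3 can be processed into a shorter repressor, and an N-terminal GFP would follow both forms. That matters if we want to claim specifically that full-length GLI3 is nuclear, which would need an anti-GFP blot, but it doesn't undermine a baseline description of the construct. Released GFP would look like our diffuse control.

So we can say that, 24 hours after transfection under these conditions, GFP-GLI3 is usually nuclear: about 60% of transfected, spread interphase cells show nuclear localisation, with a quarter evenly stained and 15% mainly cytosolic. We should read those figures as proportions of cells, and take “exclusively” to mean that no appreciable cytosolic signal was visible. That is a sound baseline for the expressed fusion protein.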